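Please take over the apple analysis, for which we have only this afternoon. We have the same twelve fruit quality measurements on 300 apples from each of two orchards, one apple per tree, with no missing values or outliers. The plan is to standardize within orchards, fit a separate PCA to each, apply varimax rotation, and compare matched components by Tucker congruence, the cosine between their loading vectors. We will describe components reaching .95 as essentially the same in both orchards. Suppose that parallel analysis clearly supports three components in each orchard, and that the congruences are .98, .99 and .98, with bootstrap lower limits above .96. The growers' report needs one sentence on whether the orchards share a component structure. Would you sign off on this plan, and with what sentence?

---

Each congruence is the cosine between two rotated loading vectors, derived from the correlations among twelve measurements within an orchard. The question is whether values of .98 to .99 could emerge from that chain without a shared component structure.

Standardizing removes orchard means and variances, so one orchard could have larger or sweeter apples without affecting the result. That does not undermine a statement about which traits vary together. The cosine also ignores the overall size of the loadings, allowing a component to be stronger in one orchard. Again, the proposed claim concerns its pattern and does not require equal variance explained.

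Rotation could be unstable, particularly where components have similar strength. However, independent varimax rotations would then tend to disagree, lowering congruence or widening the bootstrap intervals. Neither happened, and neither solution was rotated toward the other. Choosing the best matches among just three components offers little room to manufacture such agreement.

Cosines can be flattering when all loadings are positive and similar. That might explain one general component, but it is not a credible explanation for three distinct rotated components all matching this closely. Forcing the same number of components could conceal an extra dimension in one orchard, yet parallel analysis clearly selects three in each.

Finally, the precision could be overstated if many apples came from the same tree. Here each tree contributes one, there are 300 per orchard for only twelve variables, and no missing values or outliers complicate the correlations. Every bootstrap lower limit clears the chosen .95 threshold, so sampling luck is an unlikely explanation.

None of these objections survives for the claim being made, and the plan can be signed off this afternoon with high confidence and no further analysis. The report should read: "The two orchards share essentially the same three main patterns in how the twelve fruit quality measurements vary together, with similarity scores of 0.98 to 0.99, where 1 is a perfect match."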